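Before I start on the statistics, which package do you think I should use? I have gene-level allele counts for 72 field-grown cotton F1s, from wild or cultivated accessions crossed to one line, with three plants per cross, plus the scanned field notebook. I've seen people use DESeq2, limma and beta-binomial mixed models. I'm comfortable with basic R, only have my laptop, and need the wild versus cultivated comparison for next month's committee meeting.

I'd use limma on log allele ratios, averaged within each cross. It runs in seconds on a laptop, needs only basic R, and gets the replication right: your 72 plants represent 24 crosses, and those are the independent units for comparing wild with cultivated.

1. Type the notebook into a sample sheet first, including block, sampling date, time, order, collector and plant damage. Check whether wild and cultivated crosses were sampled differently, and plot group against collection order. Ratios can drift within an hour or two, because the alleles may respond differently to light, temperature or time of day. If one group was collected after the other, report the differences as confounded and plan an interleaved resampling, since no package can fix complete confounding.
2. Keep observations with at least 20 allele-informative reads, and genes with two or more usable plants per cross in at least half the crosses of each group.
3. Calculate log2((accession count + 0.5)/(common line count + 0.5)). Inspect a PCA and each plant's median ratio. Plants expressing almost entirely one parent's alleles are probably selfs or mislabelled.
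4. Average within crosses, then run lmFit with wild versus cultivated in the design, plus each cross's mean collection order if the groups overlap, followed by eBayes with robust=TRUE. Supplying each gene's mean log depth as the trend argument allows for noisier ratios at low counts.
5. Report effect sizes at a 5% false discovery rate, and plot the top genes with one point per cross. Compare results with and without order, and note how many genes respond to it.

A beta-binomial mixed model in glmmTMB, with cross as a random effect, is better when counts are low or very uneven, but convergence problems take time to resolve. I'd use it to confirm the top hits. If the notebook reveals important differences among plants within crosses, such as collection time or collector, dream from variancePartition lets you keep individual plants, their covariates and a random cross effect. I'd skip DESeq2 here because it has no random effects and makes this nested design awkward.

Before the meeting, check whether wild crosses lean towards the common line's allele across the genome. Wild reads may map less well to a cultivated reference, and in tetraploid cotton, misassigned homoeologues add further bias. If you see that shift, recount with WASP filtering and uniquely mapped reads, or centre each plant's ratios and present the results as provisional.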